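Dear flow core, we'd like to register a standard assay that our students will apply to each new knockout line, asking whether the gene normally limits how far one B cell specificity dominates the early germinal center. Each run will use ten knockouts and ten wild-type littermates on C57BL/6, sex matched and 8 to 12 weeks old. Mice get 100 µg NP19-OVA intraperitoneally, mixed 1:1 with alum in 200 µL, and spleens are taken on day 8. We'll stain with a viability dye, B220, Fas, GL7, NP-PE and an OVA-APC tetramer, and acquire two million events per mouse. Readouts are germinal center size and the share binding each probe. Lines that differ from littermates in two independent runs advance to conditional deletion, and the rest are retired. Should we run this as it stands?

Sex matched littermates take care of most background and age differences, so the comparison itself is sound. A knockout could have smaller germinal centers, but size is recorded and binding is expressed as a share. Event numbers are also adequate: assuming germinal center cells make up 0.5% of events, each mouse yields 10,000. Cells that bind PE itself should be rare in mice never immunized with it. Altered surface receptor levels could shift probe staining in a particular knockout, but that would be examined during follow-up of a hit.

The harder matter is whether the wild type leaves room for the predicted difference. If a gene limits dominance, its loss should make the leading specificity more dominant. Yet C57BL/6 mice mount a strong, stereotyped response to NP, and nineteen haptens per carrier give those cells a large avidity advantage while potentially masking native OVA epitopes. By day 8, the controls are likely to be heavily skewed toward NP already, with OVA binders near background. Even an NP share well below 100% would not prove there is room to rise, because many germinal center cells bind too weakly to stain with either probe.

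A knockout that has lost a real restraint could therefore look just like its littermates. The assay should readily detect reduced NP dominance, but that is the opposite of the effect being sought. Germinal center size cannot rescue it, since composition and size can change independently, and a second run would share the same limit. Because negative lines are retired, the error would never come to light.

The assay should not be registered as it stands. A ceiling is an inferred risk, but a substantial one, and confidence is high that it merits a pilot. Immunize wild-type mice with NP19-OVA alongside less substituted conjugates, for example NP2 and NP5, including an alum-only group to define probe background. Then register the conjugate that gives both populations clearly above background on day 8, with room for the balance to move further toward NP.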